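The Atoh1-CreERT2 driver is meant to label Merkel cells so that their responses to touch can be studied. It does so in mouse skin, but in the mouth it can label mainly other pressure-sensitive cells, which a keratin 8 stain tells apart. Any identifier put to a new use needs such independent confirmation.

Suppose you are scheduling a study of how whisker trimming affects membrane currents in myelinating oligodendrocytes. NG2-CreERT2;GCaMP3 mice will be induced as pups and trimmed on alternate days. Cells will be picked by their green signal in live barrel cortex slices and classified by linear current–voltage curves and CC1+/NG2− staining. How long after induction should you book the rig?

The timetable assumes that the classification is exclusive. If it is shared, unintended cells supply data under the intended name. Premyelinating oligodendrocytes qualify here, much as non-Merkel cells do in the mouth, so trimming effects could be assigned to the wrong stage.

Waiting is unlikely to help. GCaMP3 loses brightness with maturation, and visible qualifying cells are probably still differentiating even three months after induction.

1. Obtain a reporter verified to remain bright in myelinating cells.
2. Fill pilot cells with biocytin at the proposed age.
3. Stain for myelin basic protein, allowing four nights in primary antibody with 1% Triton.
4. Book the main series once the pilot yields filled processes continuous with stained sheaths.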